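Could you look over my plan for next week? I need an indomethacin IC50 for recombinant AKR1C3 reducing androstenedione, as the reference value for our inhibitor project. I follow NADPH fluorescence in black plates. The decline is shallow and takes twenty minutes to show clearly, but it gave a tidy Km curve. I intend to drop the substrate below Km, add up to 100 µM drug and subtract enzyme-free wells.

Measure the testosterone formed instead, because your good Km does not validate fluorescence for inhibition. Less substrate and added drug shrink an already shallow slope, while indomethacin dims NADPH. Blanks can then fall faster than reactions, giving negative rates that recalibrating NADPH would only rescale.

Confirm that testosterone is the sole product. Stop all reactions with cold acetonitrile at one time within the linear phase, add an internal standard, and quantify by GC-MS or LC-MS. Check that blanks contain no product, then fit percent of uninhibited activity against indomethacin concentration.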